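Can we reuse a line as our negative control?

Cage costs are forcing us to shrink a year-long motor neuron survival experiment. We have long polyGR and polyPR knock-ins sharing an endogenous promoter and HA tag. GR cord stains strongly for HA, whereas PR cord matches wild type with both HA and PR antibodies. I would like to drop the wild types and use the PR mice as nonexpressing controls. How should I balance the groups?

Keep the wild types. Your PR mice may express the protein and lose motor neurons. Long polyPR from an endogenous promoter can go unseen by both antibodies, since each needs enough accessible epitope after fixation.

Compare transcripts by RT-qPCR across shared, repeat-free sequence ending in the tag. Then extract unfixed cord in RIPA with 2% SDS and run a sensitive PR sandwich immunoassay alongside wild-type and GR extracts. A positive result means expression with unknown localization, so retain PR as an experimental group. A negative calls for checking assay sensitivity and repeat integrity.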